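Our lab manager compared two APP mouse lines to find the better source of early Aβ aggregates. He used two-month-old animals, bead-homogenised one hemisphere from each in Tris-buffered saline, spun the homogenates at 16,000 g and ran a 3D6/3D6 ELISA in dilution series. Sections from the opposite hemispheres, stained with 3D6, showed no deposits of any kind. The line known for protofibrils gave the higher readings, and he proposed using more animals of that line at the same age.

A 16,000 g supernatant retains large aggregates, probably including fragments of any diffuse plaques present. In aged brains, this can put a line with loose deposits on top despite its having fewer small oligomers, and the order can reverse at 100,000 g.

These young brains have no deposits to break up, as shown with an antibody that detects diffuse plaques well. Plaque fragments therefore cannot explain the difference. His comparison stands as a ranking of extractable aggregates at this age, and he should proceed with the higher-reading line and the same preparation.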